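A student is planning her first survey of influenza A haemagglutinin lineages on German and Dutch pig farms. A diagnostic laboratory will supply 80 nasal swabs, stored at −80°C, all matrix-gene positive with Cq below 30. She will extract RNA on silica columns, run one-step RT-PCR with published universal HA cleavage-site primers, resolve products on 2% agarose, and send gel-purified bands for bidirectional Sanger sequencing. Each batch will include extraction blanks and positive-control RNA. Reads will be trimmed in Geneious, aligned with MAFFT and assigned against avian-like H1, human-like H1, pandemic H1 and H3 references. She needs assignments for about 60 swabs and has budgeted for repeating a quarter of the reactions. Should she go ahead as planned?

The numbers require three quarters of the swabs to yield an assignment, so we should look for anything that could cause systematic failure. Sample quality is an unlikely culprit: storage at −80°C and Cq values below 30 should suit a short amplicon. Gel purification deals with most stray products, and blanks cover contamination. A short cleavage-site read will not resolve fine clades, but it should usually separate these four broad groups. Mixed infections may spoil some traces, though probably not a quarter.

The word "universal" deserves more attention. Such primers are generally designed to span HA subtypes using largely avian sequences, because the cleavage site is what matters for pathotyping bird viruses. Covering many subtypes does not guarantee covering the diversity within swine H1. European avian-like H1 has evolved in pigs for decades, while human-like H1 and H3 came through people, and pandemic H1 descends from classical swine virus. Even where the protein is conserved, synonymous changes can accumulate under a primer's 3′ end.

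Would we notice? The matrix Cq tells us that viral RNA is present, but says nothing about HA primer fit. The positive control only shows that its own strain amplifies. Repeats rescue chance failures, whereas a mismatched template will probably fail again. She could therefore fall short of 60, or reach 60 while disproportionately losing one lineage and reporting a distorted picture of the farms.

I would make one change before she commits the swabs: validate the primers for these lineages by aligning them against recent German and Dutch swine HA sequences and testing known RNA from each of the four groups, diluted to a matrix Cq near 30. Any lineage that amplifies poorly should get swine-specific primers, and the rest of the workflow can stand. Without the primer sequences I can't say dropout will occur, but I am fairly confident that the risk justifies this small check.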